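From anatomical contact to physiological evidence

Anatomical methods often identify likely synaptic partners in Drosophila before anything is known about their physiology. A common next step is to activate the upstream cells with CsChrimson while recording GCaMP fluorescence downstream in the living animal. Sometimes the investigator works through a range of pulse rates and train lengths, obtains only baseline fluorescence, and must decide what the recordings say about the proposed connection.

Flat recordings cannot settle the matter, because inhibitory activity can cancel all detectable output from a functioning pathway. Confirming that the stimulus works and the target is healthy does not exclude this possibility.

The remedy is to repeat the measurement under disinhibition. Expose the brain for 15 minutes to saline containing 150 µM picrotoxin, which blocks GABA-A receptors and glutamate-gated chloride channels, and 50 µM CGP54626, which blocks GABA-B receptors. Without washing, deliver the original stimulus while imaging dendrites at the contact site, where recovery may be clearer than in axons. Test 300 µM picrotoxin in the mixture as well, since it can enlarge the signal. These concentrations have not been widely validated, and the approach is unsuitable for connections that use the blocked receptors.

Disinhibited neurons become active on their own. Flies lacking retinal or the driver must therefore receive the same treatment, and only stimulus-locked activity absent from them qualifies.

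A recovered response, reported with its drug-free counterpart, indicates a suppressed pathway. It neither proves a direct synapse nor locates the inhibition. Persistent silence leaves the question open.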